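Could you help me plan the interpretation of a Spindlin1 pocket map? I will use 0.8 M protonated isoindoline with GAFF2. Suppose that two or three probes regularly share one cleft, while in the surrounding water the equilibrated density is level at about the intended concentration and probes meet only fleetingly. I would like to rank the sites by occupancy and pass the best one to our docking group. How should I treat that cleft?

Occupancy peaks arise wherever probes spend more time than they would in an equal volume of bulk solvent. They can mislead when the bulk itself is uneven, as happens with roughly molar protonated isoindoline started as a coat around a protein in GAFF2/TIP3P. In your scenario, though, the bulk is level and contacts there are brief, so the probe is mixed. Several copies sharing a cleft do not change that. Leave the probe alone, normalise the map to its bulk density, and send the cleft for docking if it ranks highest.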